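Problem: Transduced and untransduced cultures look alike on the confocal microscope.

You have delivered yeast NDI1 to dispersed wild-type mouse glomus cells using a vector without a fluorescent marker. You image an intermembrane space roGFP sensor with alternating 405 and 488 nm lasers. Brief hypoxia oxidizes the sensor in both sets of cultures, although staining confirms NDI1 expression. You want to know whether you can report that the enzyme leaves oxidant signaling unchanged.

Move the sensor to the matrix before drawing that conclusion. NDI1 faces that compartment, where hypoxia normally lowers reactive oxygen species. With NDI1 they rise instead, even in cells whose complex I is intact. The intermembrane signal rises either way, so your present sensor cannot separate these outcomes.

1. Express matrix-targeted roGFP in cultures with and without NDI1.
2. Follow each cell through baseline, hypoxia near 15 mmHg and recovery, keeping laser power and detector gain fixed.
3. Subtract background from both channels and divide the 405 nm image by the 488 nm image.
4. Subtract the baseline ratio from the ratio just before reoxygenation. A positive difference means oxidation.
5. After recovery, verify the sensor with 0.1 mM hydrogen peroxide.

If only transduced cells show a reversible matrix rise, report that NDI1 changes where oxidation occurs. The enzyme probably stalls as reduced ubiquinone accumulates, leaking electrons and generating peroxide that spreads outward. That route is inferred and the evidence for the reversal is limited, so repeat the comparison in independent preparations.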